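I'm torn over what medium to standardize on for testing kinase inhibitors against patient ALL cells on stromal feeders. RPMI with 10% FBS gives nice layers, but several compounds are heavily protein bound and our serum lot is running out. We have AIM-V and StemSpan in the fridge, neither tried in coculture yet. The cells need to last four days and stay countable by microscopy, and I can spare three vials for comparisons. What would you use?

I'd use AIM-V without serum. It has an established record in ALL and MSC imaging assays of about this length, and it ends your dependence on serum lots. StemSpan is a reasonable second choice, but it was designed for progenitor expansion and is usually used with cytokines.

Keep expanding the feeders in RPMI with 10% FBS, but wash and plate them directly in AIM-V a day before the blasts. Blasts added in fresh serum-free medium can detach the layer into uncountable clumps, so routinely suspend them in AIM-V conditioned for three days on a rinsed, 70% confluent feeder dish. Centrifuge it just before use and add 15 µL of suspension to 30 µL already in the well. The benefit may vary with feeder line and format, so include fresh AIM-V wells in your comparison.

Serum-free doesn't mean protein-free, though. Both of your alternatives contain albumin, so bound compounds will still lose some potency, and IC50s won't transfer directly from your FBS data.

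Use the three vials for three different patients, splitting each across all three media and conditioning the StemSpan likewise. In 384-well plates, start with about 2,500 feeders and 20,000 blasts per well. Compare absolute live counts on days one and four, layer integrity and clumping, and include a dose response for one highly bound and one weakly bound inhibitor. Adopt AIM-V if day-four survival is close to that in FBS and the cells remain countable.

If the layers still retract, try fibronectin coating first, then 1 to 2% FBS from a single reserved lot. Choose StemSpan only if it clearly wins across patients, and avoid adding cytokines routinely because they can mask kinase inhibitor sensitivity. Set aside enough of your current serum now for this comparison.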